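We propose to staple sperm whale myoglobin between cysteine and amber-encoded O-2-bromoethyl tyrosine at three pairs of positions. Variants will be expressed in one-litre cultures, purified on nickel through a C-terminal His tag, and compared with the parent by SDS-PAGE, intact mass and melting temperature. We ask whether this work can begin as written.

Reviewers often object to truncation at the amber codon, but truncated chains will lack the C-terminal tag and wash through. I spent longer on the fact that a reactive protein is being judged after purification, since side reactions during preparation can be mistaken for bad design. Myoglobins containing chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine can emerge from His tagging and nickel purification as dimers and oligomers, for unknown reasons, which makes good sites look poor. With those residues I would request tag-free ion exchange and an incubation at pH 8.5.

This proposal uses none of them. O-2-bromoethyl tyrosine is less reactive and is known to work with His tags. Keep the tag, purify on nickel, and compare the three variants as proposed.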